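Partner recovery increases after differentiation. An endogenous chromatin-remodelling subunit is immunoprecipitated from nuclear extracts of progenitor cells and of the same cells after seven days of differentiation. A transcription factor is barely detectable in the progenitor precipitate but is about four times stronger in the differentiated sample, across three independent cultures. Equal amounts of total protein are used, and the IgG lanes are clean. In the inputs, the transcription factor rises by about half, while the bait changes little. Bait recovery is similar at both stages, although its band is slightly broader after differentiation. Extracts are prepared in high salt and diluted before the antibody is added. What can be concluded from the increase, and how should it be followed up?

More of the transcription factor is recovered with the remodeller after differentiation, and the increase exceeds the change in input by roughly 2.7-fold. That suggests increased association, but does not establish tighter or direct binding. The fold change is also uncertain because the progenitor signal is near background, and binding need not scale linearly with abundance.

The main caveat is extraction. High salt can separate complexes that then reassemble on dilution, so you may be measuring binding in the tube. I would first repeat the IP from nuclei digested with Benzonase at about 150 mM salt, checking the pellets for unequal extraction. Include a parallel undigested sample with 50 µg/ml ethidium bromide to test DNA bridging, and quantify against a dilution series, normalising to recovered bait.

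If the increase survives, confirm it by reciprocal IP and in intact cells, using brief crosslinking or proximity ligation with a knockdown control. Mixing extracts containing distinguishable versions of the partners can test directly for association after lysis.

The broader bait band could reflect a modification or a new isoform. Treat the precipitate with lambda phosphatase, with and without inhibitors, then wash and see whether the band sharpens and the partner is released. If neither happens, IP mass spectrometry could reveal an isoform or subunit switch. If differentiation induces a close paralogue or isoform, the antibody might capture it and its partners despite looking specific on blots. Probe input, IgG and IP lanes for that relative and, if it precipitates, test whether partner recovery persists in differentiated cells lacking the bait.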